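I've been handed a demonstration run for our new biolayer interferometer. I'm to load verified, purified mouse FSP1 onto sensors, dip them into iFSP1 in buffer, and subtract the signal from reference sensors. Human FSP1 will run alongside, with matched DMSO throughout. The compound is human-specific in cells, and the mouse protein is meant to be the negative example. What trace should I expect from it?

This takes a reputation from cell work and applies it to purified protein, where selectivity sometimes proves limited. I know that iFSP1 inhibits purified mouse FSP1 in the NADH/resazurin assay, with an IC50 of about 13 μM against 0.33 μM for human. A 30 μM dose therefore makes a poor negative control there.

But that effect is a fall in reaction rate, and I won't be running a reaction. My sensors report only binding, and iFSP1 gives no detectable binding to mouse FSP1 by this technique. Why inhibition occurs without it is unresolved, but my prediction doesn't depend on the explanation. I expect an essentially flat mouse trace after reference subtraction, and I'll run the demonstration as written.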